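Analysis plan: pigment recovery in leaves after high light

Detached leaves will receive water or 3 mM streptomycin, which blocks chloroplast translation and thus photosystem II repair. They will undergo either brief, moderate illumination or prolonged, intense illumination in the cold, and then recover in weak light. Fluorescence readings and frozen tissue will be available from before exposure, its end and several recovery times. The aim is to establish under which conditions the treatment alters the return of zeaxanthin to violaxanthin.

Pigments will be analysed in every group, including those whose Fv/Fm matches the control. Streptomycin can delay epoxidation without detectable extra photoinhibition, despite the nuclear origin of the epoxidase, so selecting samples by fluorescence would miss retention.

1. Recovery will run at 10–20 µmol photons m⁻² s⁻¹, for four hours after moderate stress and 16 hours after severe stress. Tissue will be darkened for five minutes, read for Fv/Fm and frozen for HPLC.
2. The primary outcome is the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), with Z, A and V denoting zeaxanthin, antheraxanthin and violaxanthin. Comparable maxima with a slower subsequent fall will indicate reduced epoxidation.
3. Because the moderate-stress effect is small and thinly documented, replication will be set from pilot variance to resolve ten percentage points.
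4. Failure of Fv/Fm to recover after severe stress will confirm uptake.
5. Direct inhibition will be tested by adding streptomycin to thylakoids from preilluminated leaves. Any claim of degradation will require epoxidase and D1 immunoblots of total leaf extracts.

Dependence on repair will be presented as a hypothesis.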